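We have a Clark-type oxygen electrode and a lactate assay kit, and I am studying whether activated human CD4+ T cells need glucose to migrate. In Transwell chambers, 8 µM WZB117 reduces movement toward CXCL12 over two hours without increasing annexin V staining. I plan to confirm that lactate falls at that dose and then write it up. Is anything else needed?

Use the electrode too. WZB117 can cut these cells' respiration from 1 µM, far below the roughly 100 µM that halts glycolysis, so lower lactate would not prove selectivity. Findings vary among labs, making your own check essential. For vehicle and doses spanning 1–100 µM, measure oxygen uptake before and after dosing in glucose-free, glutamine-containing medium. Then add glucose and measure lactate accumulation. A usable dose must strongly suppress lactate with respiration and survival unchanged. You may well find none, so prepare to test migration with glucose removed and then resupplied.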